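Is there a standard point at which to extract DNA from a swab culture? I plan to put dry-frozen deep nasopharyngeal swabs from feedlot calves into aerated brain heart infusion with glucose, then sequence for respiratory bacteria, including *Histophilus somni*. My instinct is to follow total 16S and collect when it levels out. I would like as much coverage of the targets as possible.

**Accepted answer:** A total 16S curve adds together many species and mostly reflects the abundant ones, so a minority can still be rising when the sum looks flat. That happens in your system. The sum levels out at 10 h, whereas *H. somni* DNA peaks around 14 h in at least a subset of culture-positive swabs, despite its fussiness in pure culture. Typical coverage improves threefold or more.

Give each swab a short thaw, then stir its head vigorously in 14 mL BHI with 1% glucose at 35°C, using a gas-permeable closure.

Before believing any negatives, confirm the hour locally, since it hasn't been established across feedlots. Follow three or four known positives and one negative, collecting 1 mL pellets at 0, 8, 10, 12, 14 and 16 h. Plot species-specific qPCR copies per mL for each swab. If the positives show no rise, fresh swabs or supplemented broth under 5% CO₂ are worth a try.

Go with 14 h as your default, and adjust it to wherever your own targets peak together.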